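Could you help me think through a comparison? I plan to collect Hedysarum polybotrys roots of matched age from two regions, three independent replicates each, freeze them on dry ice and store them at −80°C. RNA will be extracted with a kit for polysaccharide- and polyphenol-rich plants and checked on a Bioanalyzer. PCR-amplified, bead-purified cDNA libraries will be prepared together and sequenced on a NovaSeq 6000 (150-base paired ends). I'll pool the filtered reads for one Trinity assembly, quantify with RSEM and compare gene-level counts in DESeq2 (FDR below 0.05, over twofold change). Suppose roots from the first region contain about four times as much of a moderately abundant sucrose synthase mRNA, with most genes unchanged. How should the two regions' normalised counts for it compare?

I want to see whether anything between root and count would treat this transcript differently in the two regions, because a bias shared by both cancels in the ratio. Dry ice and −80°C storage halt metabolism, although thick roots freeze slowly unless cut small. A few minutes' delay is unlikely to move an established mRNA pool severalfold. Polysaccharides can trap RNA and oxidised phenolics can inhibit reverse transcriptase, and both could vary by region. However, the kit is designed to remove them, leftovers mostly reduce overall yield, and the Bioanalyzer would reveal serious degradation.

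Next I come to the libraries. The beads select by size as well as cleaning, and PCR favours some base compositions, while the patterned flow cell adds some duplicates and a little index hopping. But essentially the same sucrose synthase fragments pass through the same steps in libraries prepared together. To erase a fourfold difference, their recovery relative to other genes would have to differ fourfold between regions. For a moderately abundant message, I would roughly expect tens of percent at most.

The assembly gives me slightly more pause, since sucrose synthases form a gene family and regional alleles may differ. Trinity could split one gene or merge close paralogues. Pooling represents both regions in the reference, though, and ordinary allelic variants usually fall within one Trinity gene, where RSEM's gene totals absorb ambiguous isoform assignments. I would only suspect splitting if a near-identical contig changed in the opposite direction. With most genes unchanged, DESeq2's size factors should also be sound.

So I expect the first region's normalised counts to be about four times the second's, a log2 fold change near 2. With reasonable agreement among replicates, that should pass both your FDR and twofold thresholds.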